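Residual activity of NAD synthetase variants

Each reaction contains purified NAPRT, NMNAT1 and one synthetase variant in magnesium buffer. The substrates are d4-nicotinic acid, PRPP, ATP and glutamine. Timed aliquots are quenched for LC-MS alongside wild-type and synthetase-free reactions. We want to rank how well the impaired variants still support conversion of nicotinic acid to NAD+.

1. Use labeled NAD+ as the readout. Ring tracers miss synthesis when BST1 exchanges the base of nicotinic acid riboside with unlabeled nicotinamide, but this defined mixture contains neither BST1 nor a nicotinamide supply. New NAD+ therefore keeps the supplied ring.
2. Convert the M+4 signal to concentration with a standard curve, and subtract the synthetase-free blank to remove background.
3. Fit the linear portion of each time course and rank the slopes against wild type. Keep the upstream enzymes in excess so that the synthetase sets the rate.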